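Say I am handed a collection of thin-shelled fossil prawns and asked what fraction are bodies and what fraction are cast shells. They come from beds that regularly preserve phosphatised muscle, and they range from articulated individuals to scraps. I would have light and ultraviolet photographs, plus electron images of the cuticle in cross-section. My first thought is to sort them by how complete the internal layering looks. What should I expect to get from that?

I could get a large pile of well-layered specimens that mixes both kinds. Cast shells of thin-shelled prawns can preserve endocuticle lamination, even the finest inner part, so that pile might overstate the deaths. I can't predict by how much, since the evidence is qualitative and comes from phosphatised adults of a single freshwater species.

These beds give me a practical alternative, though I don't know its error rate. Anything holding its own body muscle is a carcass. A body consisting only of cuticle is a probable moult, and no more than probable, because muscle can be lost. An absent carapace strengthens that reading only if the remainder is articulated and was buried fast in calm water. I should expect fewer assignments this way, especially among the scraps.

If I needed the layering, I would first compare three to five muscle-bearing carcasses with as many clear moults, matched for size and bed, scoring breaks at equivalent positions blind. Unless only the moults consistently lack inner laminae, I'll keep every lamination-only specimen indeterminate.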